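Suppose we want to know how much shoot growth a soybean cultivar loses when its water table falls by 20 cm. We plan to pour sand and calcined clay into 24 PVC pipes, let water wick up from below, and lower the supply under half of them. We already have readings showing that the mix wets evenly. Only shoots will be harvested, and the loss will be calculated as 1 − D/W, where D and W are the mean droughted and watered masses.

A hasty ratio could describe plants that were already damaged. Bare PVC can leave soybean stunted and shallow-rooted, multiplying droughted mass by a and watered mass by b. We then measure 1 − aD/(bW), which is right only if a equals b, and nothing guarantees that. Therefore, line every pipe with open-bottomed polyethylene, even without harvesting roots. Evidence is limited to one system, so compare replicated lined and bare pipes before omitting liners. Clay that wicks well can likewise damage or kill plants, so first grow soybean to maturity in your product.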